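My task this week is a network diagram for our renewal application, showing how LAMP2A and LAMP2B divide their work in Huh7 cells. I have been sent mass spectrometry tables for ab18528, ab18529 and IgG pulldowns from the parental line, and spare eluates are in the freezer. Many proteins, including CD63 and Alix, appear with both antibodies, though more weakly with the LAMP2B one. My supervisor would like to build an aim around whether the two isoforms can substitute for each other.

The case for substitution rests on the overlap, so I need to know where that comes from. The LAMP2B antibody, ab18529, can precipitate substantial LAMP2A, and CD63 and Alix associate with LAMP2A. Part of my B list could simply be a weaker copy of my A list. Subtracting IgG would leave that copy intact, and peptides from the shared luminal domain cannot tell me which isoform was caught.

1. I will start by thawing the eluates and blotting for LAMP2A with ab18528. Finding it in the ab18529 sample means that the capture was mixed. The existing evidence is qualitative and from a single human line, so I need to see what our lot does.
2. For a matched comparison, I will divide fresh lysate equally among both isoform antibodies, pan-LAMP2 and IgG, lysing in 0.5% NP-40 and washing in 0.15%. Every eluate gets probed for both isoforms, CD63, Alix and our leading hits.
3. From unsaturated bands on the same blots, I will calculate hit signal divided by LAMP2A signal for each isoform pulldown. Similar values would suggest that LAMP2A accounts for the hit. That is only a hint, as tail antibodies may displace partners.
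4. If capture is mixed, the deciding experiment is another ab18529 pulldown after disrupting exon 9A. I must confirm that LAMP2B and the hits are still in the input. LAMP2B tagged away from its tail and expressed near native levels is my fallback.
5. A protein earns a line to LAMP2B if it is recovered without LAMP2A and lost without LAMP2B. If removing LAMP2A abolishes recovery, I will mark it as LAMP2A-dependent.

Knockouts will not be ready this week. For now, the diagram will show hits favoring ab18529 as candidates and shared hits as unassigned. LAMP2B may really bind some of them, but I will tell my supervisor that the aim should begin by testing this, because the overlap cannot yet support redundancy.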